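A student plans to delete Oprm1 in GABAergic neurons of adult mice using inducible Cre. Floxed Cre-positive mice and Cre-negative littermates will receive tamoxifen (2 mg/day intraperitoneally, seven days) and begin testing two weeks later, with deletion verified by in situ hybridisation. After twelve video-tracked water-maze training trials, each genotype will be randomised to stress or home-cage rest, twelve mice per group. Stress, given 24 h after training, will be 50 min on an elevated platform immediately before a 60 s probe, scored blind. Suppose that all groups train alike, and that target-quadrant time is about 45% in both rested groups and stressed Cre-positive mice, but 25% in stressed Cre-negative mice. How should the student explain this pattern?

The obvious reading is that acute stress impairs retrieval of a spatial memory, and that this effect requires μ-opioid receptors on GABAergic neurons. Stressed Cre-negative mice fall from 45% to 25%, which is chance for one of four quadrants, whereas mice with the deletion keep their preference. Because stress comes a day after training and immediately before the probe, it cannot have affected learning and is well placed to affect recall.

This reading would be undone if the genotypes differed in some other way that produced the same pattern. Tamoxifen is a candidate, since it can affect behaviour and its metabolites clear slowly. However, both genotypes receive the same course and the same two-week washout, so the drug alone cannot explain why only one is impaired by stress.

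The deletion might instead simply make mice better learners or swimmers, leaving them more performance to spare. That predicts an advantage in training or in the rested probe, and neither appears. A score of 45% also leaves room for better performance to show, and the stressed Cre-positive mice lose nothing at all. Littermate controls, randomisation and blind scoring make background or observer bias unlikely, while in situ hybridisation confirms that the deletion occurred.

The student should support the comparison by testing the genotype-by-stress interaction. A plausible mechanism is that stress releases endogenous opioids, which suppress GABAergic neurons through these inhibitory receptors and disturb the circuit activity needed for recall, although this experiment does not identify the brain region involved.

The straightforward explanation holds: μ-opioid receptors on GABAergic neurons are needed for this stress to impair spatial memory retrieval, but are dispensable for learning the task and recalling it at rest.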